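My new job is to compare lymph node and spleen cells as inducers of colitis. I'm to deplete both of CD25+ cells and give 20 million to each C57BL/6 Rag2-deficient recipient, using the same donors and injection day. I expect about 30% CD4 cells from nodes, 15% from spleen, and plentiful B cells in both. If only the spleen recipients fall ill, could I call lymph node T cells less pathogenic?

Equal totals conceal unequal numbers of the cells that matter. Ordinarily I'd think that less disease from more T cells strengthened the argument. But a population that can raise its own suppressors may do so successfully only above a certain size, so abundance could itself explain good health.

My spleen group gets 3 million CD4 cells and my node group 6 million. With depleted splenocytes, that very step, from 20 to 40 million total cells, can prevent colitis. The larger conventional pool restores regulation when B cells and stray CD25−Foxp3+ cells are there too. Purified CD4 cells, the source of my intuition, don't behave that way. I can only suspect that node suspensions do, but I could be mistaking a protective dose for a tissue difference.

So I couldn't make the claim. I'll stain both suspensions for CD4, CD25, Foxp3 and CD19, record the subset counts, and pilot each source at 3 million and 6 million conventional CD4 cells. That means about 10 and 20 million node cells against 20 and 40 million splenocytes. If number is responsible, day 28 histology should show colitis at both lower doses and protection at both higher ones.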